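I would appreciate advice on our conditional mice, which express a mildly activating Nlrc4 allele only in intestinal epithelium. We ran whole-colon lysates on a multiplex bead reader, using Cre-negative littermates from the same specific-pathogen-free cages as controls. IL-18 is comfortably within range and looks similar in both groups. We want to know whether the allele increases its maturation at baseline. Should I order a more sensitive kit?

Rederive the line germ-free and compare Cre-positive with Cre-negative littermates, keeping matched groups in your current housing. Commensals induce enough IL-18 to swamp a mild allele, which no kit can fix. Without them, control levels should nearly disappear while allele-driven production may continue.

Read all four groups together and test whether the genotype difference widens in germ-free mice. Confirm increased 18 kDa IL-18 by blot, since beads may also capture precursor. Evidence is confined to one knock-in line, so check first that your germ-free controls really do read low.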